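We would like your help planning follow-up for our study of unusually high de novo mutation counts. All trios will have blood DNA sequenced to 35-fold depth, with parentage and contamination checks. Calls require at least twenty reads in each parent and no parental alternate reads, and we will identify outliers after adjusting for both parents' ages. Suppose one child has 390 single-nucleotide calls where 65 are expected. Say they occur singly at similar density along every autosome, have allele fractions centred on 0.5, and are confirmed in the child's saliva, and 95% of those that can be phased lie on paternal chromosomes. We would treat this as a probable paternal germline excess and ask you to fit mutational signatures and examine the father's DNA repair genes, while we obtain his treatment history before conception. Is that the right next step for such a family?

A sixfold excess could arise if inherited variants were being missed in a parent. With at least twenty reads, however, the chance that a heterozygous parent shows no alternate read is about one in a million per site, which would contribute a few calls at most. A deletion or loss of heterozygosity in the father's blood could hide many more, but those would crowd into the affected segments, whereas these are spread along every autosome. A wrong father, a swapped sample or blood derived from a marrow donor would produce far more discrepancies and should be caught by the parentage checks.

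Mutations arising in the child are the other serious alternative. A large blood clone can carry hundreds of variants at fractions approaching one half, and saliva contains enough leukocytes that confirmation there does not wholly exclude one. The phasing does exclude it as the main explanation. Mutations acquired after fertilization, whether in blood or in the early embryo, should fall about equally on the two parental sets of chromosomes. Sequencing artefacts likewise have no reason to prefer the father's.

The numbers also fit a paternal source quantitatively. About four fifths of ordinary de novo mutations are paternal, so the expected 65 would include roughly 13 maternal ones. If all 325 extra mutations came from the father, his share would be 377 of 390, or about 97%, close to the 95% supposed. Even if only a quarter could be phased, that would be nearly a hundred calls, ample to distinguish this from an even split.

The cause is much less certain than the origin. A repair defect and mutagenic treatment before conception are both plausible, and 390 substitutions should reveal a dominant signature, though not a fine mixture of several. The gene analysis and treatment history would then provide independent ways to interpret it, although both could come back empty.

A paternal germline excess is very probably the correct reading, and the proposed follow-up should go ahead as planned.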